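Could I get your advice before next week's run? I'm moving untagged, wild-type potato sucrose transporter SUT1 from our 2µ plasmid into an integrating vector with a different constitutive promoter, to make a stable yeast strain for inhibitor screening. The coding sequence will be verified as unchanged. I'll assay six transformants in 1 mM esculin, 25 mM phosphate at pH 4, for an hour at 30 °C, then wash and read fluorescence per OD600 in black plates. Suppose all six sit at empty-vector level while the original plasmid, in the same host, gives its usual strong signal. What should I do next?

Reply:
Your original plasmid tells you a good deal in that scenario. Its strong signal in the same host shows that the esculin, acidic buffer, washing and reader all work. Esculin fluorescence does depend on pH, but both strains receive identical treatment, so I would not spend time adjusting the assay.

A fault in the protein is also unlikely. Potato SUT1 transports esculin, the coding sequence will be unchanged, and there is no new tag to disturb folding or delivery to the plasma membrane. An occasional transformant might carry only the marker or a damaged insert, but six identical negatives point towards something they share. Picking another dozen would probably reproduce the result, although a systematic integration error remains possible.

What has changed is expression, in two ways at once. You are going from tens of gene copies per cell to probably one, and replacing the promoter along with the sequence just ahead of the start codon. Constitutive does not necessarily mean strong, and a promoter's output can fall as cultures exhaust their glucose. A polylinker can also introduce an upstream ATG that coding sequence verification would miss. Either a poor cassette or the lower copy number could put uptake below background, especially if only a fraction of this plant protein reaches the yeast surface. Those causes need different repairs, and measuring transcript alone would miss a translation problem.

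I would move the entire new cassette, from promoter to terminator, into your 2µ backbone and assay it beside the original plasmid and empty vector. If it gives a strong signal, the cassette works and you need more integrated copies. If it stays weak or blank, rebuild the integrating construct with the original promoter and leader. As precautions, read the sequence across the promoter junction before subcloning, and confirm integration in your existing clones by junction PCR. I am fairly sure insufficient expression would be the explanation, but much less sure which change would be responsible, and this comparison should separate them.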